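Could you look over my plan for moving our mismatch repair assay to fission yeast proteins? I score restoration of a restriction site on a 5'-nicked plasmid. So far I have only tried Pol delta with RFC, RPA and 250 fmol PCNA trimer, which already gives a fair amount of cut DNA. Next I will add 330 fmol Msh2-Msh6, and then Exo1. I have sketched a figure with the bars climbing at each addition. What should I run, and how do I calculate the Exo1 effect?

Be ready for the middle bar to collapse. Your present signal is probably Pol delta strand displacement. With budding yeast proteins, Msh2-Msh6 suppresses that through its PCNA interaction, whether or not it can bind the mispair. About 1.3 molecules per PCNA trimer nearly eliminates product until Exo1 or Rad27 is added. Your 330/250 is right there, although the ratio is not established for fission yeast.

Start by running your current mix alone, with Msh2-Msh6, with Exo1, and with both. Then titrate Msh2-Msh6 without nuclease at roughly 0.4, 0.8 and 1.3 times the PCNA. If a lane goes blank, repeat it with PCNA in excess, which should bring product back if suppression is responsible.

Inspect band positions too. One slow fragment beside a normal partner indicates a displacement flap, while mature product gives two correct sizes. Tabulate mature product separately from total cut DNA.

Calculate the Exo1 effect as the complete reaction minus the reaction with Msh2-Msh6 but no nuclease. Subtracting your current signal could hide real repair. You can leave Pol delta as it is.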